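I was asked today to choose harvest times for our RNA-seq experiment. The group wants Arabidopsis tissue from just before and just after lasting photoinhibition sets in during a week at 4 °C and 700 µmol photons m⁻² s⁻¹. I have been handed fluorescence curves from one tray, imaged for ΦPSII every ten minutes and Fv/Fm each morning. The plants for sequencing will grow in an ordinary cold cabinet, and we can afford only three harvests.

Normally I would find the bend in the curves and harvest around it, but that assumes the imaging left the plants unaffected. Six saturating pulses an hour add hardly any light, yet they can substantially inhibit chilled plants. The sequencing plants will receive none, so they might decline later and all three harvests could come too early.

Thinning the existing data would leave any damage in place. I need a new run, with staged light increases, an acclimation day and a warm baseline day. I will measure ΦPSII every 60 minutes and Fv/Fm = (Fm − Fo)/Fm before dawn. If we want slow NPQ, I will allow just two minutes of darkness, because longer periods can provoke their own stress responses.

The hourly limit has little evidence behind it, so a second tray will share the cold and light but be pulsed only before dawn. I will compare Fv/Fm daily and ΦPSII once at the end. If they agree, I can choose harvests from the hourly curves. If the hourly tray does worse, I will lengthen the interval and repeat.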